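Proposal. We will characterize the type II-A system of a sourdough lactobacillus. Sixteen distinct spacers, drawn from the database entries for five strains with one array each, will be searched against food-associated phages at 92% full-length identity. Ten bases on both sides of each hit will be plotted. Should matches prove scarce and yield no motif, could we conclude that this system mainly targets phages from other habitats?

Review. That inference rests on automated segmentation of arrays averaging about three spacers. Where a repeated element is reconstructed from so few copies, one or two degenerate ones probably suffice to truncate it, and its lost bases are credited to the neighbouring unique sequence. This error is known from limited type I-B evidence, so I raise it here as something to test.

Your cutoff tolerates about three mismatches, while six misassigned bases would contribute four or five. Food phages could thus be rejected despite containing perfect targets. Since type II PAMs lie on the 3′ side, surplus bases at that end would also push your window past some or all of the motif. An annotation error would be read as ecology.

Please add a comparison of the spacers before the search. Pool distinct spacers sharing a repeat family, orient them by a characterized related repeat, and tabulate base frequencies inward from both ends. Restore any nearly invariant terminal block of several bases to the repeat, stopping where diversity begins. Verify the resulting internal repeats against each other and the relative, and only then apply your cutoff and extract flanks.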